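Spin gently permeabilized cells at 16,000×g, and tiny transport vesicles stay in the supernatant. Their enclosed cargo is then counted as protein free in the cytosol. The usual contamination markers miss them, so it takes a vesicle marker and a harder spin to expose the error.

Microbiologists meet something similar when they photograph biofilms. Bacteria that have merely settled in a flow chamber stain alongside attached ones, flattering a strain that barely sticks. A brisk flush helps tell them apart.

Both measurements pool the thing of interest with its surroundings, and award it the total.

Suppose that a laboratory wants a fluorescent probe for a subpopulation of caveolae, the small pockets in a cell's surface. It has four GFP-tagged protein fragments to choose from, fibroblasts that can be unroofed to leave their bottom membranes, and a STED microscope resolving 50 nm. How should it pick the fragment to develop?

Ranking fragments by overlap with the marker caveolin1 would pool signals too. Caveolae often abut coats made of clathrin, and a fragment bound there is the counterpart of vesicle cargo or settled bacteria. Its light spills onto the caveola, so the winner could be a probe for the wrong structure. Like the usual contamination markers, randomization and uniform membrane controls would raise no alarm.

These neighbours can't simply be spun or flushed off, so label clathrin as a third colour in every sample. Both a true subpopulation probe and a clathrin binder can overlap roughly 20% of caveolae. Score individual caveolae, then recount using only those beyond 100–150 nm from a clathrin edge, varying this still unvalidated distance. Develop a fragment whose signal survives that recount and exceeds both chance and the clathrin-associated reference dynamin2.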